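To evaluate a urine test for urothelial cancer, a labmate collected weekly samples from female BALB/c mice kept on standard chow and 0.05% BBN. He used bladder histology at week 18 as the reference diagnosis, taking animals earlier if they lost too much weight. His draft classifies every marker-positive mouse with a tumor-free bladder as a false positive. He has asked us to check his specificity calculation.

In BALB/c females on this regimen, most cancers arise above the bladder. Expect renal pelvic or ureteral carcinoma in almost nine in ten evaluable mice, and bladder cancer in under a fifth. Invasive upper tract disease is also the likeliest explanation for the early removals, so his false positives may be true detections.

He should section both renal pelves and whole ureters, relabel each mouse, and recalculate. Without those tissues, cancer-free status is unknown. These rates are provisional and depend on diet, so his own histology must decide.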